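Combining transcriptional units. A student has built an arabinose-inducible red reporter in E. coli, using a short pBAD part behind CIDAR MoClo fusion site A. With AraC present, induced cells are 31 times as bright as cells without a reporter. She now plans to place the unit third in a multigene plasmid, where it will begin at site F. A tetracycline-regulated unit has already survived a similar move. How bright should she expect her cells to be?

She should allow for about a tenth of the expression. RNA polymerase touches DNA upstream of the -35 box, so the four-base scar acts as part of a short promoter. Sensitivity differs between promoters: pTet is fairly indifferent, whereas pBAD does poorly behind F. Translational insulators cannot help.

A signal B times autofluorescence that falls f-fold becomes 1 + (B - 1)/f. Hers would be about four times autofluorescence. If that suffices, she need only confirm it.

If not, she should retain site A or screen for an insulating spacer, because a designed neutral one may itself alter expression. She measures each intended junction and inserts 36 random bases between scar and promoter in the worst one. She then examines about two 96-well plates of clones by flow cytometry, induced and uninduced, with AraC present. Clones matching the original geometric means are retested and sequenced. Spacer and promoter thereafter travel as one part, which she checks behind another junction and in the finished plasmid.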